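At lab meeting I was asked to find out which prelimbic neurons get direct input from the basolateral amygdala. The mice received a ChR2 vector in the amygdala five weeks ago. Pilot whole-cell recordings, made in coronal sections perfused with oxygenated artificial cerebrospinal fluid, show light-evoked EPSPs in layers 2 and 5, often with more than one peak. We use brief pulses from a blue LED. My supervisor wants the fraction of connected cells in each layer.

Those extra peaks could come from local neurons passing the signal along, so I need to block spiking with tetrodotoxin (TTX). The question is whether I also need 4-aminopyridine (4-AP).

I would leave it out if I were patching through a craniotomy. There, with about 20 mW of light, direct EPSPs outlast 1 mM topical TTX, and 4-AP is an unnecessary convulsant. But our tissue is cut and sitting in a bath. In that preparation TTX normally removes direct responses as well, and blocking potassium channels with 4-AP lets the light depolarize terminals enough to restore release. Perfused drugs also reach the tissue readily. The conventional recipe is therefore the right one, and I will follow it.

1. I will record baseline EPSP amplitude and onset, then hold the light settings fixed.
2. I will perfuse 1 µM TTX until current steps produce no action potentials. I expect the light response to disappear, which says nothing yet about connectivity.
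3. I will add 100 µM 4-AP alongside the TTX, allow several minutes for equilibration, and deliver the same pulses.
4. I will call a cell connected if its EPSP recovers. Otherwise I will enter it as having no detectable direct input, since a weak contact could escape me.
5. In a few connected cells, I will add 10 µM NBQX and 50 µM AP5 to verify that the recovered response depends on glutamate receptors.
6. I will inspect fixed tissue for correct injection placement and for opsin-expressing cell bodies in prelimbic cortex, which could masquerade as amygdala input.

Each new baseline needs a fresh slice, because TTX washes out slowly. For each layer, I will divide the number of connected cells by the number tested and report how many mice they came from.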